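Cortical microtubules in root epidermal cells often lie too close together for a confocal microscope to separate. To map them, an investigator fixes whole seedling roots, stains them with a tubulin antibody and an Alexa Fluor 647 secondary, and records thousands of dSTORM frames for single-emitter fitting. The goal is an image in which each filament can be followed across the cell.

Dilute the fluorescent secondary far below its customary level, starting at 0.04 µg/mL, while holding the primary near 1 µg/mL. The 1-10 µg/mL used on animal cells can leave no recognizable filaments in a root reconstruction. Because the wall restricts TIRF, light must penetrate deeper, where it excites out-of-focus dye. Some dyes are also on at every moment, so heavily stained bundles give overlapping blinks.

Lightly digest the walls of fixed roots, and quench autofluorescence with 1 mg/mL sodium borohydride for 20 minutes. After the primary, apply F(ab')2 secondary to separate batches at 0.02, 0.04, 0.1 and 0.4 µg/mL for three hours at 37°C. Wash, postfix, and image just below the critical angle.

Select the batch with the best localization precision, calculated with background included, whose filaments remain continuous. Expect this near 0.04-0.1 µg/mL. Haze calls for further dilution, whereas gaps suggest too little label or damaged structure. The evidence for this range is narrow and laboratories report mixed results, so confirm it with your own antibodies.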